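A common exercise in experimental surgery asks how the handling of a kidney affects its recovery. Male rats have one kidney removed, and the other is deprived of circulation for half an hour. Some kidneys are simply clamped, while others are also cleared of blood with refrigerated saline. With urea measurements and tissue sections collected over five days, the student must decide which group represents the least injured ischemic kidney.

Do not assume it is the chilled group. Half an hour of warm clamping causes mild damage that largely resolves within five days, whereas a cold saline flush can deepen and prolong it. The benefit of cooling depends on the fluid: saline is similarly harmful at 4 and 15 °C, while HTK preservation solution injures less, especially at 4 °C. When flushing is necessary, use preservation solution at 4 °C. Because evidence is limited and varies between laboratories, check by comparing both fluids with unflushed clamping at equal ischemia times.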